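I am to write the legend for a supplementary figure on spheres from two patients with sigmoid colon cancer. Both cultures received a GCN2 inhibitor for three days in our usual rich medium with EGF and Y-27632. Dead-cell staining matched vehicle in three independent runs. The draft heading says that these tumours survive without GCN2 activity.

That heading must wait, because Y-27632 can prevent the core death we were looking for. Evidence is limited and labs disagree, so I'll check by washing compact spheres and repeating drug versus vehicle for 72 hours, with and without it, keeping the medium rich. If withdrawal is tolerated, drug-induced core death only in its absence indicates masking. I'll check TP53 too, since killing apparently requires it. Should nothing die, I'll test blockade of starvation-induced ATF4. Glutamine restriction is merely exploratory, as inhibition there may kill or protect.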